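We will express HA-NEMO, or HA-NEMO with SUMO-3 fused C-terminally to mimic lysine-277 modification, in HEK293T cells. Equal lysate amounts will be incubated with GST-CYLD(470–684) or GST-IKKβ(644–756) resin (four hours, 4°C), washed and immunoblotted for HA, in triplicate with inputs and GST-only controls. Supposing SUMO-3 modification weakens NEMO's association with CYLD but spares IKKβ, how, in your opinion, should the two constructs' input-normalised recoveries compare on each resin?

The fusion should give lower input-normalised recovery than HA-NEMO on GST-CYLD and similar recovery on GST-IKKβ, with little of either on GST alone.

Placement could undo this, since SUMO-3 at the C-terminus might miss a contact that it blocks from lysine 277. However, CYLD binds NEMO's C-terminal region, so the fused SUMO sits near the relevant surface and should, if anything, hinder binding. IKKβ binds near the N-terminus, far from either attachment point, and its resin also checks that the fusion remains competent to bind.

Under your supposition, the expected pattern therefore holds: a fusion-to-unmodified recovery ratio below one on CYLD and close to one on IKKβ.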